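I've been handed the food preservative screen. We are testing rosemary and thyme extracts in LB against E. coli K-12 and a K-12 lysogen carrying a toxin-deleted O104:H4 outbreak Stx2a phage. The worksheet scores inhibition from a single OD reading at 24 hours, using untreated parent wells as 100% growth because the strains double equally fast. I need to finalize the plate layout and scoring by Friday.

I should give the lysogen its own untreated control and read the plate throughout the 24 hours. Lysogens of this phage can double normally, then collapse early in stationary phase to about 10-30% of parental final OD, apparently by inducing spontaneously. The worksheet could therefore credit a useless extract with 70-90% inhibition.

The evidence is sparse and doesn't cover toxin-deleted versions, though mine probably crashes if its induction and lysis genes are intact. The Stx2a label settles nothing, since 933W lysogens can shed no detectable phage. I'll start with an untreated pilot curve and a phage release measurement.

For each condition I'll keep doubling time, peak, endpoint and 1 − final/peak. I also need qPCR on the exponential starter and final whole culture in every medium. With ΔCt as phage Ct minus chromosomal Ct, the fold increase is 2^[ΔCt(starter) − ΔCt(final)].

If that soars while OD drops, I'll flag probable induction before claiming that an extract impairs metabolism. Viable counts will check for death, and colony PCR will show whether survivors kept the prophage.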